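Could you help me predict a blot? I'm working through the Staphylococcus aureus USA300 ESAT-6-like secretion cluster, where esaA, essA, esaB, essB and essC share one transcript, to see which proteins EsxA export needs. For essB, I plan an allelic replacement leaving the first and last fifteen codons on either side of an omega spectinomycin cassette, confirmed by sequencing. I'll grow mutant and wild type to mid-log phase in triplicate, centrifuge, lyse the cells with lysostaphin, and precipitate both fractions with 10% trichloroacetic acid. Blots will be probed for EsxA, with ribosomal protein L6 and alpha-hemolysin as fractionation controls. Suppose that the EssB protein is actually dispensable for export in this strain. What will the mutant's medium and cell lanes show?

Expect little or no EsxA in the mutant's medium, with EsxA still present in its cell lane, even though EssB is dispensable. The wild type should show EsxA in the medium. In both strains, L6 should stay with the cells and alpha-hemolysin should appear mainly in the medium.

The reason is the omega cassette, which carries transcriptional terminators and translational stops at both ends. Placed in essB, it will cut the shared transcript short before essC, which encodes the ATPase that drives export. Keeping fifteen codons at each end does not prevent this. Your mutant will therefore effectively lack EssC as well, while esaA, essA and esaB, lying upstream, should still be transcribed and EsxA should still be made. Sequencing and the fractionation controls would all look correct, making it easy to blame EssB.

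Make an unmarked, in-frame essB deletion instead, check that EssC is still produced, and include complementation. Under your assumption, that deletion would export EsxA normally, whereas supplying essB alone would fail to rescue the cassette mutant.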